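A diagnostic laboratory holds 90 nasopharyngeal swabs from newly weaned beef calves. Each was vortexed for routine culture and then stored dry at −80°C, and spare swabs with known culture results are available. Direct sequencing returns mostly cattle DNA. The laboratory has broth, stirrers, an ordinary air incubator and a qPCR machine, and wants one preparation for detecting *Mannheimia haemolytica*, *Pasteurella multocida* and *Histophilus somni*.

Species sharing a broth peak at different times, and total growth mainly reflects the abundant ones. Expect *M. haemolytica* to level off near 8 hours and total 16S near 10, while *P. multocida* and *H. somni* peak around 14. Harvesting at the total plateau can therefore understate *H. somni* severalfold. Although its pure cultures normally call for CO₂ and supplements, it can increase from swabs in aerated broth.

Incubate known-positive and known-negative swab heads individually in 14 mL of brain heart infusion with 1% glucose at 35°C, stirring vigorously under an air-permeable seal. Pellet 1 mL at the start and every two hours from 8 to at least 16. Run species-specific and 16S qPCR with equal DNA input, which tracks each target's share of the DNA.

Plot each species separately by original culture status, since numerous negatives can conceal a rise in a few positives. Harvest when the targets are jointly highest in positives and distinct from negatives. The expected times rest on limited evidence, so local curves should decide.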